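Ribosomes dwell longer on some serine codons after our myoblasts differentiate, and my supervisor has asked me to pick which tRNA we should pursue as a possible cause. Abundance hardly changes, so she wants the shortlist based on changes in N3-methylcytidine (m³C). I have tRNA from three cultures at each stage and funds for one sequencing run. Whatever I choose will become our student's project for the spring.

My shortlist will only be as good as the conversion of m³C into readable mismatches, so the polymerase comes first. Borrowing RT-1306 from m¹A protocols, or taking HIV-1 RT for its error rate, would assume that those traits transfer. ProtoScript II actually miscopies m³C slightly more and stops less than HIV-1 RT, M-MuLV parentage notwithstanding. I'll use it, while watching bypass on a synthetic m³C spike-in, because other sequences or optimized buffers could reorder them.

After spiking and 3′ ligation, I'll set aside untreated replicates and demethylate two-thirds with AlkB D135S at 25 °C for two hours. Copying takes one hour at 42 °C plus 16 at 35 °C, in standard buffer containing 1 mM dNTPs and 10 mM DTT. Then the cDNA gets its second adapter.

I'll provisionally keep cytidines with at least 20 reads at both stages, plus 20% mismatches and a halving by AlkB in either. Then I can rank serine tRNAs by reproducible shifts in non-C fraction at position 32. Those shifts are relative, and our student will still need to test causation.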